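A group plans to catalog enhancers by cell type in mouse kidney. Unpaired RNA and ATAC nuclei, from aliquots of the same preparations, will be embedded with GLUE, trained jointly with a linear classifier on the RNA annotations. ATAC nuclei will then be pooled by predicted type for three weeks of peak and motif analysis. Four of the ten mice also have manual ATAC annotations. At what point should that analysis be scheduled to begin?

Mismatched cell populations are the usual concern with unpaired data, but sampling the same preparations largely removes it.

More consequential is that a shared representation is rewarded for sorting one kind of data and then trusted to sort another. Success on the first needn't carry over. The reward probably favors boundaries that the second kind doesn't follow and loosens their alignment, although this explanation is untested.

Here RNA earns the reward, while ATAC nuclei fill the pools. Misassigned nuclei would carry their open regions into the wrong pools, making specific enhancers look shared, and three weeks' work would need repeating.

Adding an RNA classifier usually fails to improve transfer, and with GLUE it tends to lower accuracy even on shared types. Peak calling should therefore start after unsupervised integration of the counts and labeling by 30 nearest RNA neighbors.

If the group wants supervision, a validation stage must come first. Train with the original loss plus λ times RNA cross-entropy, including λ = 0, with identical seeds and readout. Choose λ on two annotated mice and measure mean per-type ATAC recall on the other two. Release the supervised labels for pooling only if their gain exceeds run-to-run variation.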